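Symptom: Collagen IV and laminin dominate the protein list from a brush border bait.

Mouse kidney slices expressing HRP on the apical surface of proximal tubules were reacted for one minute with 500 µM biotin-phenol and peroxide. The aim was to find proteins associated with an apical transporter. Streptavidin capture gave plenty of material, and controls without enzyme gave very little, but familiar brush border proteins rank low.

Likely cause: The reaction is too strong. Radicals probably saturate the brush border and spread to the tubular basement membrane. Because this depends on HRP, subtracting the control leaves those hits in place. Adding substrate to recover apical proteins risks making it worse.

Check: Image bait and biotin across whole tubules and measure the offset between their maxima. Matrix signal should vanish when labelled, fixed slices spend 30 minutes in 0.05% collagenase.

Remedy: Relabel fresh slices at 500, 50, 40, 20 and 10 µM, holding loading at 30 minutes and the reaction at one minute with 1 mM peroxide. Alternatively, cut the reaction to 15 seconds. Compute R = (brush border intensity − background) / (basement membrane intensity − background) per cell. Return to proteomics only when R is high, the maxima coincide and staining is reproducible. Titrate again whenever slice thickness or bait compartment changes.

Limits: These amounts derive from limited fly imaging and have not been validated by mass spectrometry. Check that known brush border proteins rise in your new list.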